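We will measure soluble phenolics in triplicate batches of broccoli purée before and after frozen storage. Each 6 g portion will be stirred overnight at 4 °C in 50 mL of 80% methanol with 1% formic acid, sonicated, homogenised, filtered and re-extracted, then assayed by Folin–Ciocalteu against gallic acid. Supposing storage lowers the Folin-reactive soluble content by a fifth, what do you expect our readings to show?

If the readings came out wrong despite good blanks and a clean gallic acid curve, I would look first at extraction, which those controls never experience. A short soak might leave phenolics behind, or a long one might degrade them. Here, though, both sets get the same overnight treatment, and cold, acidified methanol suppresses enzymes and oxidation. Any common proportional loss cancels. Freezing could make the tissue easier to extract, but hiding the decline would require 25% better recovery. That is unlikely when a purée is already soaked, sonicated, homogenised and re-extracted.

I would next suspect ascorbate, which is abundant in broccoli, reduces Folin reagent and can decline in storage. It could account for a sizeable share of the change. However, the supposed loss is in Folin-reactive material, which includes ascorbate, so this affects what I call the loss without undermining its measurement.

I expect the stored samples to read about 20% lower, or roughly 0.8 times their starting gallic acid equivalents on the same mass basis. I would report that as a fall in soluble Folin-reactive content, since the assay alone cannot assign all of it to phenolics.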